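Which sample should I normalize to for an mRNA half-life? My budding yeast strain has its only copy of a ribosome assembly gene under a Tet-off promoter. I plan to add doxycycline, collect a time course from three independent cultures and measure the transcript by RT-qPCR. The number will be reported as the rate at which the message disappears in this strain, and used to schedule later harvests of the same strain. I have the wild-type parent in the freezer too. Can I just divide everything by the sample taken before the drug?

Yes. Each culture's own untreated sample is the right reference.

You would need more if you were asking how much the gene contributes to a trait. A strain living on one repressible copy can be partly defective before any drug is added, even with normal growth and transcript level, as happens with ARF2 in Candida albicans. Comparing treated with untreated cells then understates the gene's role, which is why that question calls for the wild-type parent and a native-promoter add-back.

You, however, are claiming a rate for this strain alone. That rate is defined against the strain's own starting level, whether or not the cells are normal. So go ahead as follows.

1. Grow the three cultures to exponential phase under the conditions you will use for the later harvests.
2. Take a time-zero sample from each, then add a fully repressing dose of doxycycline.
3. Sample often enough to catch several points during the fall. Freeze each sample promptly and record its actual time.
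4. Run the RT-qPCR with no-RT controls and a reference RNA that stays steady over the time course.
5. For each sample, calculate ΔCt = Ct(target) − Ct(reference). With amplification efficiencies near 100%, the fraction remaining is F = 2^−(ΔCt at time t − ΔCt at time zero).
6. Plot ln F against time and fit the straight, falling part. Its slope is −k, and the half-life is ln 2 / k. Note any initial lag or final plateau, since these also affect when you should harvest.
7. Fit each culture separately, then give the mean and spread.

Call the result the apparent half-life after doxycycline addition in this strain, because shut-off may not be instantaneous. Normalize to time zero and leave the parent in the freezer.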